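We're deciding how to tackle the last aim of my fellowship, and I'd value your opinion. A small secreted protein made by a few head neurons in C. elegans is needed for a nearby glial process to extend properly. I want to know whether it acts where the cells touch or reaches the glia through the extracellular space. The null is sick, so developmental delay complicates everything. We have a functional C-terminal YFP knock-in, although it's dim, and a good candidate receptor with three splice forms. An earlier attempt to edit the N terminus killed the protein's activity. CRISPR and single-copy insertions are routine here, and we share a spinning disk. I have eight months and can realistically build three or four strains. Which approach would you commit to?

I'd commit to trapping your existing YFP knock-in with a membrane-anchored GFP nanobody. The standard vhhGFP4 binds YFP, and you avoid both the N terminus and the receptor isoforms.

Build three single-copy strains, with the nanobody fused to a CD8 transmembrane anchor and a red marker. Put the trap on the producing neurons in one, on nearby cells that don't touch the neuron-glia interface in another, and a non-binding version on the producers in the third. Cross each into the homozygous knock-in with a glial marker, and check the active traps in untagged animals too.

Build the neighbouring trap first and look for YFP accumulating on it, since nanobody traps can miss a ligand despite a compatible tag. Without visible capture, normal glia could mean contact signalling or a failed trap. In that case, redirect your remaining strains to a C-terminal transmembrane fusion and to expressing the receptor in those neighbours, if you can identify the ligand-binding splice form. Verify capture there too, and expect only partial depletion.

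Normal extension with ligand demonstrably retained on the neurons suggests contact is sufficient. A defect from the neighbouring trap argues that the protein travels extracellularly. A defect from the neuronal trap alone is ambiguous, because binding might inactivate it, so use your fourth strain to express ligand from non-contacting cells in the null. Rescue would show it can act at a distance. If trapping proves leaky, use that slot for the transmembrane fusion instead.

Allow three months for strains, three for scoring and two for slippage. Score process length blind in about 30 animals per genotype, staged by vulval morphology rather than hours, to control for delay. Before cloning, confirm that your promoters are active before the process extends.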